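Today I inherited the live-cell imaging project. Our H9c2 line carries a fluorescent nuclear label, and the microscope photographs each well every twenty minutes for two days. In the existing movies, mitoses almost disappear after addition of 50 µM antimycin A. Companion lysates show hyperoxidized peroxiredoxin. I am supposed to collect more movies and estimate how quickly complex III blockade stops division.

Thousands of tracked cells could all be reporting on a single vial. Antimycin comes from fermentation as a mixture, and at this concentration one lot may stop H9c2 division while another hardly touches it. The lysates cannot reassure me, since both kinds can hyperoxidize peroxiredoxin equally. More movies with our stock would only sharpen a number whose cause I have not identified.

So I will spend the wells on lots. I want ours and two others, covering at least two suppliers, at several doses on every imaging plate with vehicle. Serum stays fixed for now, and I will seed sparsely enough for normal growth. Parallel plates will tell me whether oxygen consumption remains suppressed until the last frame.

I will calculate log2(final nuclei/initial nuclei) and plot each lot against vehicle without pooling. If all stop dividing, ideally under myxothiazol too, I can estimate the timing. If mitoses continue with any lot despite sustained inhibition, blockade alone is not enough here. I cannot predict which outcome I will get, because the evidence on lot differences is sparse.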